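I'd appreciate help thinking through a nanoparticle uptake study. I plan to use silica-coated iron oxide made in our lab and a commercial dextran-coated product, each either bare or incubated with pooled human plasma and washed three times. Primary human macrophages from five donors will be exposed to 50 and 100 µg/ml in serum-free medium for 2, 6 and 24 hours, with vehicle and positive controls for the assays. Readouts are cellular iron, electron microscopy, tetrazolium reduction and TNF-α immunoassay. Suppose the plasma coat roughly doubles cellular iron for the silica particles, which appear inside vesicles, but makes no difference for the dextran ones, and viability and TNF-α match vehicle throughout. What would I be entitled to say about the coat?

You could say that precoating with plasma roughly doubles the iron that human macrophages accumulate from your silica-coated particles in serum-free medium, with no detectable effect for the dextran product. You could add that neither preparation reduced metabolic viability or raised TNF-α at these doses and times.

The comparison is sound because each particle is tested against its own bare version, and serum-free medium keeps the bare particles from acquiring a serum coat during exposure. Analyse it as paired data with five donors as the replicates, and test whether the effect of coating differs between particle types. Give a confidence interval for dextran so that readers can see how large an effect you have excluded.

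The main thing I'd weigh is whether the extra iron is merely stuck to the outside of the cells, since an iron assay counts that too. For surface binding to explain a doubling, about half the cell-associated material would have to be outside, which should be conspicuous by electron microscopy. Finding the particles in vesicles, in cells as phagocytic as these, makes increased uptake the reasonable reading.

Keep the claim at the level of what the coating treatment does. Adsorbed proteins might engage receptors, or coating and washing might change clustering and how quickly particles reach the cells, and these readouts don't separate those routes. Likewise, dextran may simply retain little protein after three washes. The two products also differ in more than surface chemistry, so the contrast applies to these formulations.

Provided the positive controls respond, the viability and cytokine results are meaningful negatives for those endpoints. A fair summary would be: “A plasma coat enhanced macrophage uptake of the silica-coated particles but not the dextran-coated ones, without detectable cytotoxicity or TNF-α release over 24 hours.”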